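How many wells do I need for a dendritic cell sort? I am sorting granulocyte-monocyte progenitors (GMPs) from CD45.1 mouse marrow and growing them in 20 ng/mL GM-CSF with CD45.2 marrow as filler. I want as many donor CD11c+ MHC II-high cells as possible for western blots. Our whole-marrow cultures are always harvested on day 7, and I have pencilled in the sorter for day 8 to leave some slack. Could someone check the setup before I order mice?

The detail that matters is that you are starting from GMPs. The familiar harvest at days 6–9 mainly captures dendritic cells (DCs) from monocyte-dendritic cell progenitors (MDPs), which peak by about day 7. GMP-derived DCs peak after the second week, apparently because they pass through several intermediate stages. Your booking is one to two weeks early, and moving it will help more than adding wells. Extra GM-CSF is unlikely to shorten the wait.

1. Set up for 21 days, with 500–1,000 GMPs and 50,000 filler cells per well in 48- or 24-well plates.
2. Replace half the medium with fresh GM-CSF medium every three to four days.
3. Count replicate wells on days 7, 14, 17 and 21. Donor DC yield equals live cells × CD45.1 fraction × DC fraction among CD45.1 cells. Choose the day with the highest yield, since percentages can rise while numbers fall. If you get only one harvest, book it within days 16–21.
4. Collect floating and loosely attached cells by gentle pipetting alone, leaving the adherent macrophages behind.
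5. Sort live, CD45.1+ CD11c+ MHC II-high cells. Exclude macrophage-like cells and MHC II-intermediate precursors.
6. Stain for CD32b, after checking that your CD16/32 block does not mask it. Your DCs should be mostly positive. Keep the CD45.1 gate, because MDP-derived DCs also express CD32b by day 21.

To get your well count, divide the number of cells your blots need by the peak yield per well, and allow extra for sorting losses. Do not discard the plates if DCs are scarce at one week, as that is expected.

This timing comes from one laboratory using GM-CSF-conditioned medium, so let your own counts settle the exact day. Do not assume it holds if you add IL-4 or switch to FLT3 ligand.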